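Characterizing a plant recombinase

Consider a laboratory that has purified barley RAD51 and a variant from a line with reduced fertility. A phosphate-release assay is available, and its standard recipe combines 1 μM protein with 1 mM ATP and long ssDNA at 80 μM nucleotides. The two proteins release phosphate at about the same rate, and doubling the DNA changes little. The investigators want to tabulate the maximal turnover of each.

A flat response between two high DNA concentrations does not establish a maximum. Human RAD51 is most active near three nucleotides per protomer and loses activity beyond its optimum, sometimes enough to erase a nearly twofold advantage over a variant. The barley enzyme may do likewise or may simply plateau. Only measurements at lower ratios can decide.

Keep protein at 1 μM and ATP saturating, and assay each preparation with 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides, retaining 80 μM for comparison. Plot absolute turnover against DNA.

If both curves rise and stay level, the original values stand. If either turns downward, tabulate the peak rates together with their ratios. A variant whose maximum is lower but identically placed probably has a defect other than weak binding. A maximum displaced toward more DNA calls for a protein concentration check, a direct binding measurement and publication of both curves. Neither pattern establishes a strand exchange defect, which must be tested separately.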